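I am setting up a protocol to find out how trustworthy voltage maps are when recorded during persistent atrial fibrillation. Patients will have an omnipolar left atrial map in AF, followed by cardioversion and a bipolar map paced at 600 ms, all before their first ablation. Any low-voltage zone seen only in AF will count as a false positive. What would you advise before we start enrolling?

Add a second bipolar map paced at 250 ms, keeping the site, catheter and settings unchanged. Acquire it last, require 1:1 capture, and pause if pressure drops. Your present comparison changes rate along with rhythm, so it hides tissue whose voltage falls only at speed. Roughly nine in ten of your "false positives" may return, although evidence is limited and you should check your own proportion.

Using a 0.5 mV cutoff, label AF zones fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both.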